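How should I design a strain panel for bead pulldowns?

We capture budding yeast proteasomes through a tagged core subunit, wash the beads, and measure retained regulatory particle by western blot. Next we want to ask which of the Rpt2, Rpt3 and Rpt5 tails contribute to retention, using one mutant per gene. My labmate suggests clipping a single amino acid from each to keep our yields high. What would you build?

Build all three strains without their last three amino acids, the complete HbYX motif. Yield is no reason to hold back, as each is viable and makes enough 26S to test.

Loosened particles may stay assembled, so compare retention with and without Nas6 in ATP and magnesium, alongside wild type. This chaperone selectively dissociates weakened proteasomes. Single clips would reveal Rpt3 and Rpt5 but could wrongly dismiss Rpt2, whose fainter response takes the complete deletion. Support for that difference is qualitative, so confirm your bead results on native gels.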